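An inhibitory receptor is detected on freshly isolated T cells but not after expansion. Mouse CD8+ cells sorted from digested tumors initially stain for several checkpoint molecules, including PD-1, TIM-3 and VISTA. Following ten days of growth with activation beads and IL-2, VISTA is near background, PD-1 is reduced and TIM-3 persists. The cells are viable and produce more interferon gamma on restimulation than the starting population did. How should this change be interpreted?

I'd first suspect culture density. Activated mouse CD8s can keep expressing VISTA, but lose it from the surface within a day below roughly 3 million/mL, and most expansions are more dilute than that. The threshold may differ for tumor-derived cells, so culture freshly sorted cells at 0.5 and 3 to 5 million/mL in 96-well plates with identical stimulation, checking VISTA and viability at 24 and 72 hours. Retention only in dense wells points to dilution, while loss in both could reflect missing tumor signals such as hypoxia. PD-1 declines away from chronic antigen, while IL-2 sustains TIM-3, so persistent TIM-3 alone doesn't indicate exhaustion.

Three alternatives deserve checking:

1. A VISTA-negative subset may have taken over, since terminally exhausted cells expand poorly. Sort positive and negative cells, label with a division dye, and culture separately, staining on days 0, 2, 5 and 10. Loss within the positive culture argues against selection.
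2. The original signal may have come from VISTA-rich myeloid cells, through doublets or acquired membrane. Use Fc block, strict singlet gates and a myeloid dump channel, and measure Vsir mRNA in the sorted T cells.
3. Autofluorescence in large blasts may hide dim staining, so compare each time point with its own FMO.

The extra interferon gamma shows that the expanded population is more responsive, but recovery, effector differentiation or selection could each produce that without VISTA loss being the cause. Testing causation requires maintaining VISTA expression by transduction, or deleting it early, and comparing with identically cultured controls at a density that preserves surface VISTA.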